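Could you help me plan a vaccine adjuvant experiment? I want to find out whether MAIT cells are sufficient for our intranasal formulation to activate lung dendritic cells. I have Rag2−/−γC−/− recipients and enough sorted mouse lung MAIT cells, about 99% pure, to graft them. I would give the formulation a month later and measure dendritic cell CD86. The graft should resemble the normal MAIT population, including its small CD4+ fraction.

A month gives conventional T cells from the sort ample time to expand and contribute to dendritic cell activation. I would clear them with antibodies against CD4 and CD8. That sounds incompatible with keeping your CD4+ fraction, but after brief early dosing, the established MAIT population retains approximately its usual frequency and all three coreceptor subsets.

On day 0, record the input's CD4+, CD8+ and double-negative proportions, then transfer 10^5 cells intravenously. On days 2 and 6, give 0.1 mg of each antibody intraperitoneally. Do not top up during the month, because preservation under continued dosing has not been established.

Run grafted and ungrafted groups, both antibody-treated, with formulation or vehicle. This keeps antibody effects from being credited to MAIT cells.

Beforehand, compare a few treated and untreated recipients at your intended time point. Look for loss of tetramer-negative T cells, similar absolute MAIT numbers, and a split resembling the input. The evidence is too thin to exclude modest shifts, which could matter for a small subset. Rule out antibody masking if CD4 staining is absent.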